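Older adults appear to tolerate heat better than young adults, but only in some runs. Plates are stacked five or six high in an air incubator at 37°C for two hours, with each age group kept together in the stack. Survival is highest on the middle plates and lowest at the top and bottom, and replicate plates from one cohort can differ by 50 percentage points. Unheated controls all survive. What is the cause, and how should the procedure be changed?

The likeliest cause is uneven heating. Air warms agar slowly, and the middle plates are insulated by their neighbors, so they spend less of the two hours at a lethal temperature. Because each age group sits together, whichever lands in the middle looks more tolerant. These runs therefore cannot establish an age effect.

Seal the plates with Parafilm and submerge them in a single layer in a circulating 37°C water bath. If you must use the incubator, spread them unstacked on a prewarmed metal shelf and keep the door shut. Use equal agar volumes and starting temperatures, randomize ages across positions, and include every age in each run.

Faster heating will make two hours harsher, so first try 60, 90, 120 and 180 minutes and choose an exposure that kills about half the young adults. Use three plates of about 30 worms per age on at least three separate days, scoring blind by touch after 24 hours at 20°C, since freshly heated worms can look dead and recover.

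To confirm the cause, put a thermocouple in the agar of dummy plates at the top, middle and bottom of a stack and compare warming times. If unstacked replicates still disagree, check for hot spots across the shelf and differences in plate dryness.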